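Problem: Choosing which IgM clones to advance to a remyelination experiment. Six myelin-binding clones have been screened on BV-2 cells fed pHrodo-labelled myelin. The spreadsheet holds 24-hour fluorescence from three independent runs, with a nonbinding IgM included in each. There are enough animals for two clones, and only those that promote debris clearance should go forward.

Most people would first shortlist whatever beats the nonbinding IgM. However, that control can depress uptake, letting inactive clones qualify.

Remedy: Compare each clone with cells given myelin and vehicle on the same plate, rerunning if necessary. Calculate background-subtracted clone/vehicle, control/vehicle and clone/control ratios per run, then confidence intervals from their logarithms. Advance a clone only if its ratio intervals exceed 1 against both vehicle (stimulation) and control (specificity). Possibly none will qualify. Evidence for suppression is limited to one control product, so inspect control/vehicle for yours.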